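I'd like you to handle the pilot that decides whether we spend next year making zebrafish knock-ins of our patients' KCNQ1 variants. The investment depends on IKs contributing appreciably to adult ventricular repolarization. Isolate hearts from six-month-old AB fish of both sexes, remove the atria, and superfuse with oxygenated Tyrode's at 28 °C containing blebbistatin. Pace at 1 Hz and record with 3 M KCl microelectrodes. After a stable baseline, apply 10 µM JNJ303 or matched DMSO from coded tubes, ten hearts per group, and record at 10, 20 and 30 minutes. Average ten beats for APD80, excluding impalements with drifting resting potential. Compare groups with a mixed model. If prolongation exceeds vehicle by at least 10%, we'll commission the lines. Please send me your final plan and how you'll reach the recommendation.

The recommendation rests on treating a small drug response as evidence of a small current. That requires JNJ303 to block the channel as it is assembled in zebrafish ventricle. The compound was characterised on mammalian IKs, in which KCNQ1 associates with KCNE1, and its potent block depends on that accessory subunit. KCNQ1 alone is largely insensitive. Zebrafish ventricle may have little Kcne1 relative to Kcnq1, so much of its current could flow through channels that the drug spares. Neither 10 µM nor conservation of the pore guarantees block. A negative pilot could therefore reject a useful model.

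The recording conditions raise fewer concerns. A temperature of 28 °C is physiological, blebbistatin stabilises impalements, and time-matched DMSO accounts for rundown. Atrial removal and pacing limit rate-dependent changes in duration. Slow pacing without adrenergic stimulation may understate the reserve that IKs provides, but remains a reasonable test of basal contribution if the conclusion is limited accordingly. Dominant IKr could also keep the response small, although that would be relevant biology for this investment.

A positive result needs some care as well. Because zebrafish repolarization depends heavily on IKr, modest off-target block could produce 10% prolongation. Any replacement drug therefore needs a concentration that blocks Kcnq1 while sparing the fish Erg channel.

The final plan keeps the preparation, group sizes and analysis, with two changes. First, replace JNJ303 with a pore blocker that does not require KCNE1, such as HMR 1556. Second, establish its concentration beforehand on expressed zebrafish Kcnq1, with and without Kcne1, checking that zebrafish Erg is spared. Recommend commissioning the lines if APD80 prolongation exceeds vehicle by at least 10%, with an interval clearly excluding zero. Recommend against them on this criterion if verified block gives an interval wholly below 10%, and otherwise call the pilot inconclusive. The subunit dependence of JNJ303 is fairly certain, and the resulting risk of a false negative is substantial, though its size in these fish is unknown.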